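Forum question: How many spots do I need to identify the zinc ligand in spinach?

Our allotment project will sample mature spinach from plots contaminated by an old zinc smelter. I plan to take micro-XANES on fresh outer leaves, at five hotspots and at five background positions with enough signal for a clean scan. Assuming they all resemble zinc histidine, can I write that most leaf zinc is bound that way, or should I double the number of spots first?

Best answer: Spend the extra time on a bulk spectrum. In this kind of spinach, hotspots can resemble zinc histidine and differ little from other points, yet ground leaf can be closer to zinc malate. Choosing positions that give clean scans may leave out dilute zinc, although grinding or differences between beamlines could also produce the gap. Ten more spots picked the same way would not settle it.

After your points, widen the beam over a representative intact area. Then grind that piece and scan it again without changing beamlines. Reference every spectrum to zinc foil, watch repeat scans for damage, and keep the fitting standards fixed.

Try to reproduce the wide-beam spectrum by mixing your point spectra. If you cannot, you have missed a pool, and summing many weak spectra is worth trying. If grinding alters the spectrum, that indicates a preparation artifact, so lean on the intact measurement.

List your spots as local findings with their relative zinc intensities, and write “most leaf zinc” only about what the bulk spectrum supports.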